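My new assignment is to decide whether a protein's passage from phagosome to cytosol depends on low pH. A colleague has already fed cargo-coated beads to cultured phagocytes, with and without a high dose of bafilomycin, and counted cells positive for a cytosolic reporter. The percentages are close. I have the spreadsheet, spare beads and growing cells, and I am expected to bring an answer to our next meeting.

What would make those percentages match? Perhaps pH is irrelevant. But perhaps the inhibited phagosomes still turned slightly acidic, and that was sufficient. The spreadsheet cannot separate these explanations, so "strong acidification is not required" is my ceiling. Reports conflict on this point, which means testing it here.

I need a pH readout spanning the chase. Matching beads with pHrodo and ovalbumin will do, read in live, chilled cells straight after staining on ice to exclude uningested beads. Untreated cells will show whether these phagosomes normally acidify at all. The quantity I want is (inhibited signal − initial signal)/(vehicle signal − initial signal). A value reliably above zero indicates leftover acidification, though it isn't a pH.

I also need another route to neutrality. I'll run ammonium chloride beside bafilomycin and vehicle, continuously, using just enough to flatten the trace and checking that it spares the reporter. A cargo dilution at constant total protein, scored in one-bead cells, will set my detection limit.

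Escape under both agents, with neutrality confirmed, would make acidification dispensable within that limit. Loss with the base alone would only hint at a mild pH requirement, since bases also change compartment size and traffic.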